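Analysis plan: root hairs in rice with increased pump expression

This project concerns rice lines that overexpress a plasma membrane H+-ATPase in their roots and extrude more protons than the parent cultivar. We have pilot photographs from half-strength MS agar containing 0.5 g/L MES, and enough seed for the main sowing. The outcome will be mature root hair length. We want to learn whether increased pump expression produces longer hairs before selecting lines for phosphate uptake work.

Grow every line on both 10 mM MES and the pilot medium, and make the genotype-by-buffer interaction the primary test. The pilot recipe supplies only about a quarter as much buffer. Roots that export extra protons may acidify it and shorten their own hairs, so using it alone could lead us to reject the best lines.

We will prepare the stronger medium with 1.95 g/L anhydrous MES, set both media to pH 5.7 with KOH and equalise potassium. All seedlings will be imaged at one age, with several hundred hairs per group and plates as replicates.

For each medium, we will calculate D = mean line length − mean parent length. The interaction is D(strong) − D(weak). A negative D that becomes zero or positive in strong buffer will point to medium acidification.

This expectation rests on limited Arabidopsis evidence. We will therefore grow the parent from pH 5.7 to 5.0 to check whether rice hairs respond to acidity, and verify that 10 mM MES holds the pH beside the roots.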